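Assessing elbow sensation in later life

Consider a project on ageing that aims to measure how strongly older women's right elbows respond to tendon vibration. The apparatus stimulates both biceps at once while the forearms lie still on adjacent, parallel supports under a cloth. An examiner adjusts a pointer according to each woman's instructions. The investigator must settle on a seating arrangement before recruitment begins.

Turn the left support outward until the forearms are perpendicular, preserving its elevation. In young men, prolonged vibration of a parallel left arm weakens the right arm's extension illusion by about a fifth (2–3°), despite the pointer, and this rotation removes most of that influence.

The effect is not established in older women. To learn whether parallel supports matter for them, always vibrate the right biceps and compare left vibration on and off within participants. Use randomised, rested trials and enough women to detect about 2°. Then adopt one posture for the whole project.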